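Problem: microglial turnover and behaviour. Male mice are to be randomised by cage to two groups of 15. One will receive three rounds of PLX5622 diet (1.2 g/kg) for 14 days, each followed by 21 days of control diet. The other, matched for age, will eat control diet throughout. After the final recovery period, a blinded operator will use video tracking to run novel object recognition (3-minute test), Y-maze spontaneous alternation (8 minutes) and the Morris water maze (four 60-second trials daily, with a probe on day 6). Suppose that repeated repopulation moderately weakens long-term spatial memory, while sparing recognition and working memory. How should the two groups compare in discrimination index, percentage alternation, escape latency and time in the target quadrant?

The groups should have similar discrimination indices and similar percentage alternation. The treated mice should tend to have longer escape latencies on later training days and should spend less time in the target quadrant during the probe.

Novel object recognition depends on remembering the familiar object. As recognition is spared, both groups should prefer the new one and give similarly positive indices. Spontaneous alternation draws on working memory for the arms just visited, so both groups should alternate above chance to about the same degree.

The water maze requires a location to be retained across days. Both groups should start with similar latencies and improve, but weaker retention should make the treated mice improve more slowly. This gap may be small, because intact working memory helps within each day's four trials. The day 6 probe tests retention more directly. Controls should spend well above the chance level of 25% of their time in the target quadrant, while moderately impaired mice should fall between the controls and chance.

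The timing matters for interpretation, since mice tested on PLX5622 would be largely without microglia. Here, 21 days of control diet is enough for the drug to clear and microglial numbers to recover, and the controls have aged equally over the 15 weeks. The pattern would therefore indicate a selective weakening of long-term spatial memory after repeated depletion and repopulation.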